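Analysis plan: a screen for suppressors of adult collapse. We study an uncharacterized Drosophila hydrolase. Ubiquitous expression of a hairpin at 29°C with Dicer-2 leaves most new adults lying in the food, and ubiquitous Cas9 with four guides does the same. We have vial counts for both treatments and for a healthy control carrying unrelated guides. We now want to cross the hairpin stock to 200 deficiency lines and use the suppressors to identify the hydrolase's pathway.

The screen will wait until a germline null has been scored. Many unrelated insults make flies collapse, so RNAi and somatic CRISPR can agree through separate artifacts, which unrelated guides cannot exclude. We could end up mapping suppressors of hairpin toxicity.

We will cross the guide line to nos-GAL4 with UAS-Cas9 and sequence two independent frameshifting deletions of essential coding sequence. Trans-heterozygotes will be raised at 29°C, with vials inverted before eclosion so that immobile adults are counted, and compared with control crosses.

If nulls collapse, we will attempt rescue and proceed with the screen. If they move normally, we will express each reagent in null and wild-type backgrounds. In each background, we will divide mobile reagent-expressing adults by mobile control siblings, then divide the null ratio by the wild-type ratio and report this odds ratio with its confidence interval.

Genetic compensation predicts that nulls are protected. Collapse that persists without a functional target marks that reagent's effect as an artifact, and we will not screen with it.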